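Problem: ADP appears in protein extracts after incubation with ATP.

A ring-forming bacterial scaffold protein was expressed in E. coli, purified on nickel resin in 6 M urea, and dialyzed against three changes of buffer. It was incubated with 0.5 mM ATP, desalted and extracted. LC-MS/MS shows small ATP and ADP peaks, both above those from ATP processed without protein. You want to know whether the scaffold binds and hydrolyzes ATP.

Possible cause: The protein may have brought both nucleotides from E. coli. Urea and dialysis do not guarantee their removal, and a protein-free blank cannot detect them. They can then pass for new binding and hydrolysis product.

Decisive check: Extract protein from the same batch that has never received ATP. Expect traces at most in the first instance, which matter chiefly when your signal is also small. Evidence across proteins is limited, so test each preparation directly after purification.

Remedy:

1. Set up replicate incubations of protein with ATP, protein without ATP, ATP alone and buffer alone. Save unseparated aliquots at the start and at intervals.
2. Desalt the remainders identically, measure recovered protein, and extract in 80% methanol with labeled internal standards.
3. Calibrate in a verified nucleotide-free matrix. A curve prepared in scaffold extract hides the background in its intercept and must be read as standard addition.
4. Run solvent blanks before the ATP-free samples to exclude instrument carryover. Resolve ATP from ADP on the column, because source fragmentation also produces ADP.
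5. For each nucleotide, work in moles and use each sample's own recovered monomer. Total occupancy is (protein with ATP − ATP alone)/monomer. Baseline is (protein without ATP − buffer alone)/monomer. Net gain is total minus baseline. Report all three.
6. From the unseparated aliquots, take the ADP formation rate of the complete reaction, subtract the rates for ATP alone and protein alone, and divide by monomer concentration.

Interpretation: Additional binding requires a gain beyond replicate uncertainty. A negligible baseline needs no correction. A substantial one can conceal exchange, which you can detect using ATP labeled differently from the standards. Occupancies are lower bounds, and rapidly dissociating complexes need an equilibrium method. Confirm turnover with phosphate release, a mock purification and active-site mutants, each with its own baseline. Neither mutants nor EDTA-treated samples are dependable blanks, because activity can persist.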